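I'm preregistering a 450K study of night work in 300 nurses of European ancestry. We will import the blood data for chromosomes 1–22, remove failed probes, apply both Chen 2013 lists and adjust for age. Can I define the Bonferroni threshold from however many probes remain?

Your denominator depends on ready-made exclusion lists, and those mislead when an analysis reaches into territory they omit. Unlisted probes are then counted as having passed a test they never took. This happens on the X with the Chen polymorphic list, which contains no sex-chromosome probes, probably owing to its reference version. Someone testing X sites would need to count entries by chromosome and choose a recent annotation, losing about 150–180 X probes at allele frequencies above 1%.

You are importing only autosomes, however, so none of your tests falls in that gap. Apply the lists as planned, and register the threshold as 0.05 divided by the number of probes retained.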